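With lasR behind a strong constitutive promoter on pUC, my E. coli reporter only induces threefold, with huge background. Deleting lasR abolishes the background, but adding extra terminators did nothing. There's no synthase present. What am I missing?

You're probably making far too much LasR. It normally needs its AHL to fold and activate well, but a strong promoter on pUC can produce enough for a little ligand-independent activity to give substantial output. That fits your controls: the background needs LasR, and terminators can't stop transcription that starts at the reporter's own promoter.

Cut LasR expression hard, by roughly 100-fold to start. If its RBS is strong, swap in B0033, nominally 1% of B0034. The best level for LasR needs testing, so compare the original, a milder cut and an even weaker version with an inefficient start codon. Alternatively, try weaker promoters, such as J23114 and J23117, or move the circuit to p15A or pSC101, which also reduces reporter dosage. Test each with no ligand and 0.1 nM to 10 µM 3-oxo-C12-HSL, reading fluorescence per OD three to five hours after inducing in early log phase. The background should fall sharply, and the maximum may even rise, since surplus activator can burden the cell. Sensitivity usually suffers before output does, which matters little if you can add plenty of AHL. Pick the variant with the best fold change at your working concentration, checking that its baseline is distinguishable from autofluorescence.

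AHL carryover is less likely but easy to exclude first, as LasR responds to nanomolar amounts. Grow a fresh colony in new medium and disposable plastic, away from induced wells. Also dilute an induced sample to check that your reader isn't saturating.

If lowering LasR isn't enough, try a different LasR-responsive promoter, since their basal activities vary considerably. Weakening only the reporter's RBS usually dims both states without improving the ratio much.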